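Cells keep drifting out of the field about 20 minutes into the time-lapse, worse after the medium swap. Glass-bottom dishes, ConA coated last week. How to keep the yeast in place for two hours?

The likeliest cause is a weak ConA coat, with the medium swap pulling off loosely held cells. Check your existing movie first: cells leaving individually means poor adhesion, while everything sliding together means the dish or stage is moving.

1. Coat on the day. Cover the glass with freshly thawed ConA at 1 to 2 mg/mL for 15 to 30 minutes, then rinse with water. Including 1 mM each of calcium and manganese chloride supports binding, but avoid phosphate buffer, which precipitates them.
2. Wash log phase cells into synthetic medium, since YPD interferes with attachment. Let them settle for 10 to 15 minutes, then rinse gently until a sparse monolayer remains.
3. Swap slowly against the dish wall, using medium at the imaging temperature. Do several partial exchanges so the glass stays wet, adding extra rounds if you are washing out a nutrient.
4. Clamp the dish and let it equilibrate on the stage for 30 minutes. Tubing and a syringe let you swap without touching it. Use hardware autofocus if available, and register any remaining sideways drift in Fiji.

Try a mock swap before the real run, and record several positions as insurance. Some newborn daughters will float away even on a good coat. If mothers still leave, use a microfluidic chamber, or a 2% agarose pad made in the new medium if you can miss the first few minutes.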